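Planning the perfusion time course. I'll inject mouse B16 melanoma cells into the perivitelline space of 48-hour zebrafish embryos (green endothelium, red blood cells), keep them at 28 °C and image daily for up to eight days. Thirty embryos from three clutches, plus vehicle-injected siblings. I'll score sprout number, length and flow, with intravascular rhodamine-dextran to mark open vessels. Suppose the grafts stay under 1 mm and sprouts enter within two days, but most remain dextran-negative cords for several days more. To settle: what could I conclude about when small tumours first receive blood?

In this model, small tumours first receive blood several days after endothelium enters them, so sprout entry does not mark the start of perfusion. Dextran reaches channels too narrow for red cells, so a negative cord beside brightly filled host vessels is good evidence that no open connection exists. Record first dextran filling and first red-cell flow separately for each graft, to the nearest day, and list any still closed at day eight as not yet perfused. Keeping mouse cells at 28 °C slows their growth and may shift the dates, but is unlikely to create the sequence, since the vessels are fish tissue at its normal temperature. The exact delay applies to these grafts.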